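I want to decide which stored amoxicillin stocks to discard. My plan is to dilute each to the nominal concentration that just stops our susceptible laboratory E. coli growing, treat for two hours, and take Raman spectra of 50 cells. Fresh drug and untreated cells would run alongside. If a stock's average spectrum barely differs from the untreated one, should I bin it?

Each average blends cells that respond differently. In susceptible laboratory E. coli, amoxicillin produces opposing spectral shifts, and around half the cells appear unaffected near your dose. Even good stock could therefore look weak.

Plot individual fresh-drug and untreated cells on two principal components first. If two opposite tails emerge, try a radial-kernel support vector machine trained on those groups' control-subtracted spectra, with eleven cells voting per stock. Voting hasn't been shown to judge stocks better, so compare it with averaging on separate days, and discard stocks using whichever better matches growth tests.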